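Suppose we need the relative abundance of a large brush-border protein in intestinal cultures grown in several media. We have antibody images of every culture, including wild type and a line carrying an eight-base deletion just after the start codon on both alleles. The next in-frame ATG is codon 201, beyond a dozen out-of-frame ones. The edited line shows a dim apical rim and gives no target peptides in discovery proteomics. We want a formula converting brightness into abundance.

Most people would first take the edited line as zero and compute (S − M)/(W − M), where S, M and W are the mean unsaturated intensities of sample, mutant and wild type.

Consider what produces those intensities. Let B be background and P the signal from a normal amount of protein, so W = B + P. An early frameshift can spare the transcript from nonsense-mediated decay and leave a fraction f of the protein, probably through downstream initiation. Thus M = B + fP, and subtracting M removes fP of real signal from every sample.

We cannot assume f is zero. Out-of-frame ATGs do not guarantee silence, and peptide identifications are not proportional to abundance. It can reach roughly 0.1, although that value rests on one protein and other genes may leak more or not at all.

Our two equations contain three unknowns, so we need a third measurement. A null lacking the transcript supplies N = B. Then M − N = fP and W − N = P, giving

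f = (M − N)/(W − N).

Any sample's relative abundance is likewise (S − N)/(W − N).

To apply this, first measure mutant mRNA by qRT-PCR. Undiminished levels leave translation plausible, as does ribosome association, which cannot reveal the frame. Second, identify the epitopes and domains surviving from codon 201. The product loses about 200 × 0.11 = 22 kDa, easily overlooked in a very large protein. Third, check that several antibodies mark the apical rim. Fourth, delete the gene independently, verifying transcript loss and excluding rearrangements. Fifth, and decisively, stain all three genotypes together, including overexposed views of the normally brightest cells. Sixth, calculate f from unsaturated images. Only if M and N are indistinguishable across replicates is the original formula justified.

Lacking N, subtract only independently measured background, such as staining without primary antibody. Report the remainder as possible protein and the line as having strongly reduced expression.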